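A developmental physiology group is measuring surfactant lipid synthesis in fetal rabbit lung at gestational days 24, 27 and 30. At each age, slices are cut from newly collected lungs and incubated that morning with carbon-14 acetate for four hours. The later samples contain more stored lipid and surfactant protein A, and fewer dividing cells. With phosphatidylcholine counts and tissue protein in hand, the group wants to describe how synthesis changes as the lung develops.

Start with where the counts come from. Living tissue converts labelled acetate into lipid. While incorporation remains linear, the background-corrected count C is approximately k × r × P × t. Here r is incorporation per unit protein per hour, P is tissue protein, t is labelling time, and k covers recovery and counting efficiency. Rearranging gives r = C / (k × P × t). With identical handling, k and t cancel between samples, leaving C/P as the quantity to compare.

Time spent in culture can also change r. In A549 monolayers left unsplit for weeks, metabolism deteriorates while arrested growth, stored lipid and surfactant protein A give an impression of maturity. That requires prolonged residence in the dish. These slices were all labelled on the morning of collection, so their ages measure development in the animal.

The usual analysis therefore applies. Calculate C/P for each preparation, average within litters, and plot the litter means against gestational age. Read the trend as a developmental change in acetate incorporation, with the markers as supporting evidence of maturation.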